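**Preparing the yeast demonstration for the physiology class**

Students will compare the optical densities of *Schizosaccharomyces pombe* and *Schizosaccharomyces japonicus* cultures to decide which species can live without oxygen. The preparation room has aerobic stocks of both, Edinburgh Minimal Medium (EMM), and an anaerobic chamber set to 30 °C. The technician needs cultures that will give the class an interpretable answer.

A rushed demonstration could misclassify both species. *S. pombe* divides a few times after losing oxygen, while *S. japonicus* might stall because of the medium. The latter needs no added sterols and can approach aerobic rates in EMM at 37 °C, but its performance in EMM varies between laboratories for reasons still unknown. Rehearse here first.

1. Grow both species overnight in air at 30 °C in EMM and in yeast extract with supplements (YES), so that a fallback is ready.
2. Preculture anaerobically in the same media, purged of oxygen, to dilute lipids made in air.
3. When *S. japonicus* finishes exponential growth, reinoculate everything and follow optical density beside aerobic controls. This passage tests sustained growth.
4. Check that anaerobic *S. pombe* stops, because continued growth suggests oxygen contamination.
5. If *S. japonicus* grows in aerobic EMM and anaerobic YES but not anaerobic EMM, teach with YES, because the failure is medium-specific. Buffered, supplemented yeast nitrogen base is also tested.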